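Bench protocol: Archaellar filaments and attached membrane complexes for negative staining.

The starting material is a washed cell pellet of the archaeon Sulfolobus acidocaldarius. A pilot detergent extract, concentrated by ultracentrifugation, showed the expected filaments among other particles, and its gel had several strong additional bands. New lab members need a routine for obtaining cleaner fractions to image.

Ordinary extraction and banding can fail in Gram-negative bacteria, where leftover peptidoglycan apparently carries wall-binding proteins along with the target. Digesting the pellet with lysozyme addresses that. Sulfolobus has no peptidoglycan, so use the ordinary route without lysozyme.

1. Lyse with detergent and nuclease to free the complexes and reduce viscosity.
2. Clarify at 10,000 × g to remove debris.
3. Ultracentrifuge to separate large assemblies from soluble proteins.
4. Band the resuspended pellet in CsCl to separate particles by density.
5. Wash out the CsCl, which interferes with staining, and choose fractions by gel and microscopy.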